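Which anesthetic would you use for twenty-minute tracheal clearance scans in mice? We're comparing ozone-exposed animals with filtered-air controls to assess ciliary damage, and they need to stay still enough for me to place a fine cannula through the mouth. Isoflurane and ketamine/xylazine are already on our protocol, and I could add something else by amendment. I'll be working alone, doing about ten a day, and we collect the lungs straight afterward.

Since you want ciliary function and collect the lungs anyway, I'd give a ketamine/xylazine overdose and scan immediately after death. Cilia keep beating, whereas in a live mouse expiratory airflow can also move tracer and hide ciliary damage. This may not hold in every setup or after ozone, so pilot three or four mice per group each way. Euthanized air controls should clear at close to the live rate, with enough movement to detect a decrease.

Check that your protocol covers the overdose, and inject each mouse only when the scanner is ready. Confirm death, cannulate after a short, fixed delay and start scanning within about 30 seconds of deposition. Keep body temperature near 37°C, scan horizontally and compare slopes over roughly the first five minutes. A tilted intubation stand with an incisor loop and a light on the neck frees both hands for placement. Skip topical lidocaine, which can slow cilia.

For live scans of total clearance, use ketamine/xylazine, starting at 100 and 10 mg/kg intraperitoneally, or your protocol's equivalent. It can depress clearance, but leaves the mouth accessible and usually gives 20 to 30 minutes of good anesthesia, which suits working alone. With isoflurane, mice lighten quickly once off the nose cone, and both the agent and dry gas can slow transport. Check the toe pinch at five to seven minutes and scan at a fixed time after injection. Have a top-up of ketamine alone ready, at about a third of the starting dose. Repeating xylazine increases the risk of respiratory depression.

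Recent ozone exposure can lower body temperature and change breathing, so exposed mice may go deeper on the same dose and differ in airflow transport. Record temperature, respiratory rate and top-ups. With either method, alternate the groups and stagger exposures so that the interval to scanning stays constant.

If most live mice need topping up, amend to add acepromazine at 1 to 2 mg/kg. Medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg is another option for longer anesthesia, but needs its own clearance pilot. Without an amendment, humidified isoflurane at about 1.5% is workable if you can place the cannula quickly. Use one regimen throughout.

For collection after live scans, give an injectable overdose and exsanguinate, since cervical dislocation can damage the trachea and carbon dioxide can cause lung hemorrhage. Take ciliary histology from beyond the cannula's reach so that a scrape isn't scored as ozone injury.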